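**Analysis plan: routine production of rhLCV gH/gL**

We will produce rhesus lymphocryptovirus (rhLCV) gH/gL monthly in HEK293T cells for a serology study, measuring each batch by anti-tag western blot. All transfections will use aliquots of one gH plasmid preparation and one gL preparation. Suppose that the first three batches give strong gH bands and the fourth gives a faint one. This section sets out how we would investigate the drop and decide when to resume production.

The source of a gH sequence matters when choosing a construct or explaining one that has always expressed badly. RefSeq NC_006146.1 differs in frame near residue 614 from PX501811, an infectious clone of the same strain, and reportedly gives much less protein from mammalian constructs. PX501811 is therefore the first choice for a new order.

Here, however, the strong and faint batches would share one insert. Whichever version it encodes, that choice cannot explain a change between runs. We will follow ordinary troubleshooting in this order.

1. We will rerun the faint sample beside retained material from a good batch, checking loading and transfer. If both are now faint, we will check sample storage and repeat with fresh detection reagents.
2. If only the new sample is faint, we will review cell viability, passage number and density at transfection, and test for mycoplasma.
3. We will measure the concentration of both plasmid aliquots and examine their integrity on an agarose gel.
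4. We will compare the batch records for transfection reagent lot, medium, DNA-to-reagent ratio, gH-to-gL ratio and harvest time.
5. We will replace any suspect material and repeat at small scale, with a fluorescent reporter in a parallel well. Poor reporter expression will direct attention to cells or delivery, while normal expression will direct it to the gH and gL aliquots or harvest handling.
6. If the fault persists, we will repeat with freshly thawed cells, unopened plasmid aliquots and new reagent.

Production will resume with the existing construct once the pilot gives a band comparable to the retained good batch on the same blot.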